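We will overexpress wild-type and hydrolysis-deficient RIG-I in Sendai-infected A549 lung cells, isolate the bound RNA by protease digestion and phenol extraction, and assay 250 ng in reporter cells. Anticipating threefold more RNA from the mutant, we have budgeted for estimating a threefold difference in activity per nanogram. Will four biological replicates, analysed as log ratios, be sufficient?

Carryover of active mutant protein is the obvious objection, but digestion and extraction deal with it. My concern is that your effect size lets a finite binder take on extra cargo while surrendering none. Plentiful ligands tend to crowd out scarce ones. In DNA-break labelling, for instance, natural nucleotides probably outrun fluorescent ones for the enzyme, leaving some breaks dark.

Host duplexes may likewise tie up a RIG-I that cannot release them, excluding viral RNA. Your ratios would then rest on noise, however many replicates you ran.

In HEK 293T cells, RNA from the hydrolysis mutant is essentially inactive, a much larger loss than dilution explains. A549 cells may behave similarly, so run a pilot before fixing the replicate number. Include an irrelevant-protein pulldown, dilute wild-type RNA from 250 ng until it meets that background, and compare viral RNA in the inputs. If the mutant is undetectable, replace the log ratio with an upper bound set by the lowest detectable wild-type dose.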